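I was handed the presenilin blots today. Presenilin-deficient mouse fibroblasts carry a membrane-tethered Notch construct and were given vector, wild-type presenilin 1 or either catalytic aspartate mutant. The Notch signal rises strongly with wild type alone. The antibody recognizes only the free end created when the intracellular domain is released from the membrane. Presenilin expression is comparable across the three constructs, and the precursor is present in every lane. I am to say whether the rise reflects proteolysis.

A signal that rises with wild type and with neither aspartate mutant deserves a moment's thought. If I were measuring an intact membrane protein, the aspartates might be helping to bind and protect it. I would then want an inactive mutant that retained both residues, such as one in the PAL motif, together with a binding assay.

But this antibody cannot see intact Notch. Its epitope exists only after cleavage, so every molecule contributing to the specific band has been cut. Sheltering the uncleaved precursor could not create that signal. The aspartate mutants are suitable negative controls, and I have no reason to build more constructs.

I will confirm that the band runs at the expected size and that the exposures are within the linear range. Next I will normalize to the loading control, show the precursor alongside, and summarize the independent replicates with their uncertainty. Provided the replicates agree, my report will say that wild-type presenilin 1 restores Notch cleavage and that both catalytic aspartates are required for it.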